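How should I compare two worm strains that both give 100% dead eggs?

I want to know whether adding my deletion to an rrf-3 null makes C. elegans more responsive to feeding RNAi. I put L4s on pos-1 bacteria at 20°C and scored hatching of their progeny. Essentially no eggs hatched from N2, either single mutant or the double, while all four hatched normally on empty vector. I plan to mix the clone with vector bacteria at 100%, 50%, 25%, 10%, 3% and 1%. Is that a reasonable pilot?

Yes, run the series you propose.

The time to worry about such wide spacing is when a clone works poorly in wild type and gives a nearly complete phenotype only in a hypersensitive mutant. That mutant may be barely past the knockdown threshold, so even the first twofold step can skip the whole transition, and the pilot belongs between 50% and 100%. Your N2 eggs all died, however. The clone is potent, rrf-3 probably has plenty of dose to spare, and a wide series is the efficient way to find where the response falls.

1. Grow the pos-1 and vector cultures and match their densities. The RNAi fraction is RNAi volume divided by total volume. For 1 mL of each mixture, take 1,000, 500, 250, 100, 30 or 10 µL of pos-1 culture and make up the rest with vector.

2. Seed and induce the plates together. Titrate on the more sensitive single mutant, presumably rrf-3, and include the double if you have room.

3. Pick the strongest mixture that leaves that single with roughly 5–20% dead eggs. A low baseline is fine because you are looking only for an increase.

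4. If lethality drops from high to nothing between two mixtures, add points between them. If it is still high at 1%, dilute further.

5. Compare the double with both singles on one batch of the chosen plates, with vector-only controls for each genotype. Stay at 20°C, since rrf-3 animals become sterile at high temperature. If all strains are near zero or all are near 100%, adjust the dose and repeat.

6. Confirm any enhancement with a second clone that is inherently weak, such as myo-2.

A double that exceeds both singles is more sensitive. Taking that as support for separate pathways also requires your deletion to be a null.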